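A biologist sorting fluorescent cells from whole zebrafish larvae naturally expects the most enriched transcripts to belong to the target. They may instead be pancreatic, from cells that possibly enter the gate through their own glow or faint reporter activity.

At larval tail wounds, a standard red macrophage reporter also marks some neutrophils, so blocking neutrophil arrival can seem to reduce macrophage recruitment. Each experiment lets a single signal define a cell type among populations it was never shown to exclude.

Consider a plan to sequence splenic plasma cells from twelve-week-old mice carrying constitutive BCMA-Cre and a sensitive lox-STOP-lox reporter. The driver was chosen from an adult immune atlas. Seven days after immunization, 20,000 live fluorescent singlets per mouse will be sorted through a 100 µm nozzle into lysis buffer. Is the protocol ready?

Again one signal decides identity, and it records developmental stages absent from the atlas, when other lineages may acquire it. Ordinary lymphocytes would enter this gate as pancreatic cells enter the larval one, but would supply nearly all the sorted cells.

BCMA-Cre labels essentially the entire mouse, probably owing to fleeting transcription of its host gene, Tnfrsf17, in 4- to 8-cell embryos. Replace it with a direct BCMA reporter, expecting typically under 1% of spleen to fluoresce, and confirm that those cells are CD138+TACI+. Because such adult reporters reveal nothing about embryonic pulses, vet any future Cre locus at every available stage from oocyte to early post-implantation before breeding.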